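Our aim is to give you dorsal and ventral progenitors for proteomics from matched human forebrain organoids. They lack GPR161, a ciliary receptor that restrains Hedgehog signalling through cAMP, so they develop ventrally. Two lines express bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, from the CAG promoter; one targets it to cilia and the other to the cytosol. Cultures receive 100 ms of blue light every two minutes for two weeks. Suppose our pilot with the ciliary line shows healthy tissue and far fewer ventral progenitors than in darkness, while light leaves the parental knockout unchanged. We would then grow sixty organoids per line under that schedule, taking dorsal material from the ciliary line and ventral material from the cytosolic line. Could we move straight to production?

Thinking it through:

That pilot would be encouraging for the dorsal half of your supply. Blue light can heat tissue and generate reactive species in medium, but 100 ms every two minutes is a duty cycle below 0.1 percent, and healthy tissue with an unchanged parental knockout argues against either explaining the shift. Dark activity could raise cAMP prematurely, but the mutant enzyme leaks little, and your unlit ciliary organoids would still have been ventral.

The cytosolic enzyme is harder to dismiss, because you are relying on it to leave fate alone while it makes the same messenger. cAMP activates protein kinase A, which promotes processing of GLI into its repressor form and shuts down Hedgehog output. The cilium has no membrane across its base, and a small molecule diffusing at tens of square micrometres per second or more can travel its length within about a second. Phosphodiesterases and buffering can keep the two pools functionally distinct, but only while production stays within their capacity.

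Your settings could exceed that capacity. CAG drives strong expression, the cytosol is thousands of times the volume of the cilium, and bPAC remains active for seconds after each flash. You would deliver 720 flashes a day, about ten thousand in all, throughout patterning. Even partial Hedgehog suppression could turn your intended ventral material dorsal or mixed, and nothing in the pilot tests this. Cytosolic cAMP also activates CREB, so some protein differences could reflect stimulation even if ventral identity survives.

I would hold production for one more small run. I cannot say that the cytosolic line will turn dorsal, but the risk is too plausible to stake sixty organoids on. Grow it for the full two weeks, lit and unlit, and count NKX2.1-positive and PAX6-positive progenitors. If it stays ventral under light, scale up. If it shifts, take the ventral material from the illuminated parental knockout, which your pilot would already have shown keeps its fate.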